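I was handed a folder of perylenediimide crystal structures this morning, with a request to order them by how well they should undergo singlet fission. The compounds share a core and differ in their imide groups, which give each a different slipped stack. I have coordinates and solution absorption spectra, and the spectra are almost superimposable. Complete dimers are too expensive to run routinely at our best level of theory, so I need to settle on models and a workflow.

Those spectra tempt me to cap everything with hydrogen. But they describe single molecules, and the coupling depends on what lies between two. A chain over the neighbour's core can change it up to about twofold, upwards in one packing and downwards in another, which could scramble my list. Checking against methyl would only reassure me falsely, since methyl misses the same contacts.

So I will begin by viewing every dimer intact. Long-axis slips around 2.7–3.2 Å with short-axis slips near 0.4 Å are my warning sign, though the actual atom positions decide. Where a chain approaches the partner's core, I will cut beyond the contacting atoms, leaving ethyl at minimum and preserving the crystal's orientation, slips and spacing. Elsewhere, hydrogen should give approximate couplings.

Next I need five monomer states, namely ground, excited singlet, triplet, cation and anion. I will start with CASSCF(8,8).

Both charge-transfer configurations must be mixed into the singlet excitations and separately into the triplet pair, since that typically raises the coupling about tenfold. From the Hamiltonian elements H and overlap S of these initial and final states, I get V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). I will evaluate both exciton combinations, because the dark one might dominate.

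Can I trust ethyl? Its support comes from a narrow set of calculations, and the contact picture is a geometric inference. For every packing with contacts, I will therefore compare capped and complete couplings at one cheap level, extend the cap until they agree, and reuse that model. Branched and aryl groups get their own tests.

Finally, I will compare V² exp(−ΔE/2kT), taking ΔE as the triplet-pair energy minus the singlet energy with dynamic correlation included. Hydrogen caps will do for those energies. Any crystals not clearly separated beyond the truncation error will share a place on my list.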